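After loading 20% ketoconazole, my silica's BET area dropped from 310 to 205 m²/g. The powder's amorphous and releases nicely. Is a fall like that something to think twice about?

No, that's a normal fall. The powder is only 80% silica, so dilution alone takes 310 down to 248 m²/g. Your 205 works out at 256 m²/g of silica, a further loss of about 17%, which is reasonable for drug coating the walls and filling the smallest pores. With amorphous powder and good release, I'd carry on.

When you report it, give the area per gram of silica as well, so different loadings compare fairly. Keep degassing mild for loaded samples, around 30 to 40 °C under vacuum, so the measurement doesn't redistribute the drug.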